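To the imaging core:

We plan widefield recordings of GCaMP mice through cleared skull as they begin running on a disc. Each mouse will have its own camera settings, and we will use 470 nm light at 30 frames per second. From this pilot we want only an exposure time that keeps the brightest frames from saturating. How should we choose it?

Reply:

Uneven expression between animals is the usual concern, but your individual settings take care of that.

Your recording does resemble ones in which a changing absorber gets mistaken for the label. Through cleared skull, running onset can bring fast brightening and slow dimming even with calcium-insensitive GFP, probably through changes in blood, and 405 nm correction may leave it behind. That misleads anyone who assigns the brightness to neurons.

You are asking only whether the pixels overflow. A photon counts towards saturation whatever caused it to arrive, so the raw total is exactly what you need, including any vascular contribution.

Use the ordinary method. Record several vigorous starts per mouse at your working illumination, find the brightest cortical pixels in the raw frames, and set the exposure to put them near three quarters of full scale.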